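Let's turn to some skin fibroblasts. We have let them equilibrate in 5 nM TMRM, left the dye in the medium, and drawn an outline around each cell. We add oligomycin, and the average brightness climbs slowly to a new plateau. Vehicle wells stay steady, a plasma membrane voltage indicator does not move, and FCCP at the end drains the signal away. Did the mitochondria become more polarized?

This signal arises because a positively charged dye crosses the plasma membrane and then gathers in the negative mitochondrial matrix. Make the matrix more negative, and the cell gradually collects more dye from the bath.

Now, you may remember that oligomycin can fool us. That happens in quench-mode rhodamine 123 recordings, where we count on mitochondrial brightness staying put. The drug can dim the mitochondria, and we mistake their dimming for dye leaving the cytosol. There we have to read a patch of nucleus that mitochondria never reach.

But look at our concentration, five nanomolar. We are working below quenching, so more dye gives more light, and we never assumed constant mitochondrial brightness. We can keep our cell outlines.

So subtract background, divide by baseline, and compare the plateau with vehicle. Could the plasma membrane explain the rise? Its indicator stayed still. Does the accumulation depend on potential? FCCP says it does. Yes, these mitochondria hyperpolarized, although you would need a calibration to tell me by how many millivolts.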